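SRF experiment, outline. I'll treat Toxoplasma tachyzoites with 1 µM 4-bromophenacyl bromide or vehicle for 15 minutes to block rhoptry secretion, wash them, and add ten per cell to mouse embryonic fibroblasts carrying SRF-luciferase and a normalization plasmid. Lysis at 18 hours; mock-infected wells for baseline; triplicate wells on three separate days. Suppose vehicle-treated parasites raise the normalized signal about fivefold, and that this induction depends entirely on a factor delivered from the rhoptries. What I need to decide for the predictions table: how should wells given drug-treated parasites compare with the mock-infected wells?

Let's follow the signal from the parasite. We are assuming that the whole fivefold induction needs a rhoptry factor, so blocking its delivery removes the stimulus. The treated parasites will also fail to invade, but that points to the same result.

Could we carry over enough drug to suppress the reporter in the fibroblasts directly? We start at just 1 µM. If a wash leaves roughly 1% and addition to the well dilutes that tenfold, we are at about 1 nM, and further washes lower it again. The compound is also a reactive alkylator that serum and other nucleophiles will consume. We would need something much nearer the treatment concentration to worry, so host suppression is unlikely.

Could the block wear off over 18 hours? The modification is covalent, so washing will not reverse it. Recovery would require new protein, and parasites stranded outside cells lose infectivity over hours. A few might escape the block, but they should contribute little.

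So in the table we put drug-treated parasites at approximately the mock-infected level, about onefold, against fivefold for vehicle-treated parasites. We expect the induction to disappear while basal reporter activity stays intact.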